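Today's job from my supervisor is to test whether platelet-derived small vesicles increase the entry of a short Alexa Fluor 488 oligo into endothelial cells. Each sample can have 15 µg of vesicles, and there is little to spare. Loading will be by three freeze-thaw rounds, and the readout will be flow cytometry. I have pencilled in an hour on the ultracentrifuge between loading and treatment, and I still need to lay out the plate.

I should cancel that booking. Pelleting such a tiny sample even once can cost nearly all its vesicle-associated fluorescence, making useful vesicles seem useless, and I have no recovery check. Instead, each well gets its whole loading reaction. Comparison wells get identical buffer and total oligo without vesicles, so 1 nmol in 250 µL gives 4 µM in both. After four hours I will wash the cells and subtract the comparison signal from the vesicle signal. Reports of this loss are sparse, so any spare material goes toward measuring bead-captured fluorescence before and after a spin.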